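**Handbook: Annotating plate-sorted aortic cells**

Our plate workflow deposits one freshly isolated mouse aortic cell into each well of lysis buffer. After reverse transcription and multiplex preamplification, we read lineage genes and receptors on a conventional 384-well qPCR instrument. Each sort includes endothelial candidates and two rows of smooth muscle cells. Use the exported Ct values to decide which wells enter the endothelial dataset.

1. Compare Myh11 levels between the populations. Every endothelial well may contain traces, so demanding absence can empty the dataset. Evidence is sparse, so check each sort.
2. If traces are widespread, average the two median Ct values. Use this cutoff only within a clear gap, because overlapping wells are ambiguous.
3. Retain Cdh5-positive wells with later or undetected Myh11, since true muscle amplifies early.
4. Confirm Gpr116 and Eltd1 expression with little or no Lgr6 and Mrgprf, because these independently test endothelial and muscle identity, respectively. Both pairs being strong suggests a doublet.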